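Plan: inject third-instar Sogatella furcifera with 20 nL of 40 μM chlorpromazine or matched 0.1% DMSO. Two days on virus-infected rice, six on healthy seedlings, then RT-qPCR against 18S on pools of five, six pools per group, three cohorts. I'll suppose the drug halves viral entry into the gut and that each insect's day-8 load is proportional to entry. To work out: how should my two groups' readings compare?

My first question is whether the insects I measure on day 8 fairly represent those I injected. Chlorpromazine can be toxic, and if it preferentially killed heavily infected nymphs, the survivors could show a lower load for reasons unrelated to entry. The dose is 20 nL of 40 μM, which is 0.8 pmol, or about 0.3 ng. In a nymph weighing roughly half a milligram, that averages a few micromolar, below the tens of micromolar at which cultured cells usually suffer, and it should decline afterwards.

To produce a twofold difference by itself, mortality would have to be both substantial and strongly linked to viral load. That seems unlikely at this dose. The needle will probably kill some nymphs, but the DMSO group receives the same wound, and deaths unrelated to load only reduce the number available for pooling. Survivor counts in each group would reveal any large excess.

I also wonder whether the measurement preserves a twofold difference. Six days of replication could let the treated insects catch up, but my assumption that day-8 load is proportional to entry excludes that. A pool of five approximately averages its members, so the pool mean halves whether each insect takes up half as much virus or half as many become infected. The six days on healthy seedlings should clear ingested virus from the gut lumen, and I see little reason for so small a drug dose to shift 18S appreciably.

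Under these assumptions, I expect the chlorpromazine pools to show about half the 18S-normalised viral RNA of the DMSO pools. With near-perfect amplification efficiency, that means a viral Ct about one cycle later at similar 18S Ct, a ΔΔCt near +1 and a relative level near 0.5. Individual pools will probably overlap because acquisition varies among insects, but the within-cohort comparison across eighteen pools per group should centre on that twofold reduction.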